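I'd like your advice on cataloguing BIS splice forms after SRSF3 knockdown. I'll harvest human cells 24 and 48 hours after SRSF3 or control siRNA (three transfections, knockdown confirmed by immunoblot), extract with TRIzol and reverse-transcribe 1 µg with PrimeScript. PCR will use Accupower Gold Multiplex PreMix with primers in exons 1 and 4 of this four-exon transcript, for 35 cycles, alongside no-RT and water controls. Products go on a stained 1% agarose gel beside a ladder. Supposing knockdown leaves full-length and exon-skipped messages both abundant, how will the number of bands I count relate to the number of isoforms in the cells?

Both products share their end sequences, so I wonder what happens when they reanneal. By 35 cycles, abundant templates will probably have reached plateau, and some full-length strands will pair with skipped ones. These looped heteroduplexes migrate anomalously, often between the real bands or near the upper one. They need both forms, so they could look reproducibly knockdown-specific while your negative controls stay clean.

I'd dilute the product tenfold into fresh mix for three cycles, which should fade a heteroduplex, or run a denaturing gel, then sequence the surviving bands. As planned, you'll probably overcount, typically seeing three bands for two isoforms.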